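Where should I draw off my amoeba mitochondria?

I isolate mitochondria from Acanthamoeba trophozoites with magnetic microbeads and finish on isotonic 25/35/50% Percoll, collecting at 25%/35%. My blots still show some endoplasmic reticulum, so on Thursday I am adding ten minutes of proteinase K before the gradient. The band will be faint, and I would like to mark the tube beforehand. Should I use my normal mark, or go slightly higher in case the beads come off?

Best answer: Put your mark one step lower, at 35%/50%. Digested mitochondria can settle there with both membranes intact. Losing beads should not lift them, since untreated mitochondria reach 25%/35% with or without beads. What they probably lose is light membrane from other organelles, which had been buoying them up until the protease cut the connecting proteins.

Wash out any inhibitors and set aside an undigested portion. Digest the rest for 10 minutes at room temperature, at a dose that spares intermembrane-space proteins. Chill, add PMSF to 0.5 mM, dilute with two volumes of cold buffer containing inhibitors, and pellet at 12,000 g for 6 minutes.

Resuspend gently and run both portions on matching gradients at about 42,000 g for 60 minutes at 4 °C. Draw about 2 mL from each interface through the tube wall, keeping them separate. Blot for mitochondrial and reticulum markers, and check integrity by protease protection.

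The evidence for this shift is narrow and the buoyancy explanation is untested, so discard nothing before seeing that blot.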